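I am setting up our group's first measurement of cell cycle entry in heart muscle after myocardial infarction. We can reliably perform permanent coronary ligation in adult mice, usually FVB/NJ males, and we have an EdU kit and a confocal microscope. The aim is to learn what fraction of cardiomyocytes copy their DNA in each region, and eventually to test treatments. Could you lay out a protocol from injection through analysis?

The decision that matters most is when to inject. The first week is tempting because so many interstitial cells are proliferating, but cardiomyocyte DNA synthesis crests near the end of the second. Because a dose labels only briefly, early injections recover about a tenth of the peak or less.

1. **Set the dates.** For young adult FVB/NJ males, administer 200 µg EdU intraperitoneally on days 12, 13, 14 and 15. Collect hearts on day 17.
2. **Pilot any variation.** Evidence for these dates is limited. With another strain, sex, age, injury or treatment, first run staggered four-day windows spanning three weeks, with identical doses and delays to collection. Do not assume the dates suit neonates or reperfusion.
3. **Sample the injury.** Beginning at the ligature, take five sections spaced 500 µm apart.
4. **Identify the nuclei.** Hybridize a Tnnt2 intronic RNAscope probe, ideally with 20 probe pairs, and then develop the EdU. Sarcomeric antibodies and exonic probes mark cytoplasm, so adjacent interstitial nuclei can be miscounted.
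5. **Score by zone.** Calculate 100 × double-positive nuclei / all probe-positive nuclei. Include surviving muscle inside the infarct, where you can expect roughly 2%, against roughly 0.5% at the border.
6. **Count enough.** Relative counting error is about 1/√k for k positives. Reaching 20% takes around 5,500 border or 1,300 infarct nuclei. Each animal is one replicate.
7. **Read the controls.** Cardiomyocytes in shams and remote tissue should be almost unlabeled. Positive interstitial cells show that EdU arrived, so if only they are labeled near the injury, revisit your dates before declaring no response.
8. **Limit the claim.** EdU uptake does not prove division. Co-stain for phospho-histone H3 and look for condensed chromosomes, because scattered foci may mean only late G2. Expect mitotic figures to be very rare. When you add treatments, remember that a difference in one window could reflect a shifted peak.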